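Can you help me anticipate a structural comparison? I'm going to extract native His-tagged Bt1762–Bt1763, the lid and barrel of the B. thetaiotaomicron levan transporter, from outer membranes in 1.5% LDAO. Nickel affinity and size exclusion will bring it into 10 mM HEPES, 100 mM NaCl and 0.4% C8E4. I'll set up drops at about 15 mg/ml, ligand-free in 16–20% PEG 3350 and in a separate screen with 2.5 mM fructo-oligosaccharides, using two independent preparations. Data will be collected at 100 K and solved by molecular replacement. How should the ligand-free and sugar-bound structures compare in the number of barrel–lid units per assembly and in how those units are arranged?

I first want to know what differs between these crystals besides sugar. The protein and purification are the same, but separate screens may give different precipitants and lattices. One asymmetric unit could then contain one barrel–lid pair and the other two, which would look like a change in assembly. That is quite possible, but generating symmetry mates resolves it. SusC-type barrels pair through an extensive interface, and ordinary packing contacts are unlikely to rearrange that.

Could detergent split the assembly in both samples, hiding a difference? LDAO can disrupt weak associations, but SusCD complexes are generally robust dimers, and both samples experience the same extraction. Size exclusion should reveal substantial dissociation. Nor do I see a reason for sugar to alter the pairing, since it binds within each unit, between lid and barrel, away from the barrel–barrel interface.

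I'm less confident that lid position will report the solution state. The lids are hinged, and crystallisation can select a closed form even without ligand. Native protein could also retain some sugar, so I would inspect the nominally empty site in difference maps. These effects could hide lid opening, but would not change the number of units.

I expect both structures to show two barrel–lid units, a Bt1762₂–Bt1763₂ assembly, with the barrels side by side around an approximate or exact twofold axis and each lid on its own barrel's extracellular face. Their arrangement should be essentially the same, with differences confined to bound sugar, nearby loops and possibly lid position.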